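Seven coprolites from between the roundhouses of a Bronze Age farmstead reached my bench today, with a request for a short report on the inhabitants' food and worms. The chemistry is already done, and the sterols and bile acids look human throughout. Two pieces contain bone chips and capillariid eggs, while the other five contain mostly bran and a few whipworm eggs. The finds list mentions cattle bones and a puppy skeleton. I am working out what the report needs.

That puppy means dogs lived here, and even clean human lipids can accompany abundant dog DNA. I could end up describing a dog's dinner and worms. Before writing, I will have the interiors of all seven shotgun sequenced, including the five unremarkable ones. I will compare dog and human read counts against blanks and sediment, checking for ancient damage, since no validated cutoff exists. Pieces where DNA supports the lipids count as human. Dog-dominated pieces get reported as conflicting, possibly canine, and leave my human totals. Without usable DNA, the producer stays unconfirmed.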